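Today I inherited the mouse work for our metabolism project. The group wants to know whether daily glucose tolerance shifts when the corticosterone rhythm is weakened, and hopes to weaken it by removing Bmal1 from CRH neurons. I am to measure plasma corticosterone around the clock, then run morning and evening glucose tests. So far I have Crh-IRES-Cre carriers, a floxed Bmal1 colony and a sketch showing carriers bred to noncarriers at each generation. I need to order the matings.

Corticosterone can cycle normally in Crh(Cre/+); Bmal1(fl/fl) mice because a single Cre copy can leave BMAL1 in their paraventricular CRH neurons. Following the sketch, I might test glucose in animals whose rhythm never changed. I will therefore intercross that genotype and use the Cre/Cre quarter, identified by PCR for both Crh alleles. To catch effects of the insertion itself, I will test Crh(Cre/Cre); Bmal1(+/+) mice too. Support for this is limited and not consistent between labs, so I will compare CRH and BMAL1 co-staining at both doses before scaling up.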